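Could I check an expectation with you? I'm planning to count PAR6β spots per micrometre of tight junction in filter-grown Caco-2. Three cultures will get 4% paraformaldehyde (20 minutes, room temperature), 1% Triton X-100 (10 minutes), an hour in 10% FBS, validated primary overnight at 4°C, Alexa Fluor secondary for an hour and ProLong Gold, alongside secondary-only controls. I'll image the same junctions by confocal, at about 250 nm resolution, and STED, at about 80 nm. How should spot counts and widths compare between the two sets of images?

I start with what each microscope can separate. Confocal merges clusters closer than about 250 nm, limiting counts to roughly four per micrometre along a line, whereas STED raises that ceiling to roughly twelve and can also separate clusters lying side by side.

Could 1% Triton extract PAR6β and leave an artificially spotty pattern? Some loss is possible, but twenty minutes of paraformaldehyde beforehand should retain much of a protein held in junctional complexes. To erase the difference between methods, extraction would have to leave only isolated spots, which seems unlikely. I also wonder about bleaching, since STED would hide dim clusters if it exhausted their dye. With a STED-suitable Alexa Fluor, confocal acquired first and the cells facing the coverslip, that should trim counts only modestly.

So I expect more spots per micrometre, and narrower ones, by STED. Many confocal spots of 250 nm or wider, and apparently continuous stretches, should split into several spots, the smallest measuring roughly 80 to 100 nm. The count might rise roughly two- to threefold if clusters are closely packed, and less if they are sparse. Widths near 80 nm are upper limits on true cluster size.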